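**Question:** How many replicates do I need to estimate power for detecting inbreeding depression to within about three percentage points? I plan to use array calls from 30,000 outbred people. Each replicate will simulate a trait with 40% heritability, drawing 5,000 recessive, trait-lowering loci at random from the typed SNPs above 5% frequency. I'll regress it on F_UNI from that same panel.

**Best answer:** Replication can't rescue a predictor that tracks the wrong thing, since its irrelevant variation weakens the slope every time. F_UNI can have that trouble with real traits, apparently because their causal variants are rarer than its markers. That is the case for F_ROH, based on homozygous runs over 1.5 Mb, although reports conflict and real analyses should check both.

But your causal loci are a random sample of the very common SNPs that F_UNI summarises, so it suits them. Keep it and run 1,000 replicates. The standard error of your power estimate will be at most √(0.25/1,000), giving a 95% margin of about three points.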